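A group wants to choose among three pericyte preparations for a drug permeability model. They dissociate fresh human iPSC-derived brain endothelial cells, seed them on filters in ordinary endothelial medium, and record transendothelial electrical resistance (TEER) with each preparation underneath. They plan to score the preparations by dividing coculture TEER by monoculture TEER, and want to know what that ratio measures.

Seed the endothelial cells with 10 µM Y-27632, a ROCK inhibitor, for the first 24 hours, even though they were never frozen. The reason follows from how current crosses a monolayer.

Parallel conductances add. In a simple model, let g be the conductance per area of a well-formed sheet, and let d be the extra leak left by stressful replating. Monoculture TEER is then 1/(g + d). If pericytes change these terms to g′ and d′, the score becomes:

Coculture TEER / monoculture TEER = (g + d)/(g′ + d′).

Barrier induction means lowering g. But if d is about equal to g, pericytes that merely remove d score two with g unchanged. This is a realistic size, because plating without inhibitor can halve TEER and pericytes can restore the loss. The inhibitor helps cells attach and spread, shrinking d so that the score better reflects g/g′.

The procedure follows from this.

1. Detach with Accutase for 15–20 minutes. Split one pool into endothelial medium with or without 10 µM Y-27632.
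2. Seed collagen IV/fibronectin-coated filters at equal density. Keep pericytes off this surface, where they can largely abolish the barrier.
3. After 24 hours, give both compartments inhibitor-free endothelial medium.
4. Only then place inserts from each half over empty wells or each preparation, at about one pericyte per five endothelial cells.
5. Read duplicate filters daily for a week, in at least three differentiations. Calculate TEER = (resistance − blank resistance) × area.
6. Report absolute peaks and curves normalized to each differentiation's monoculture peak.

Score the preparations against the inhibitor-treated monoculture. A gain confined to untreated cells, ending near that control, indicates rescue. A gain above a high, stable control supports enhancement. Evidence across donors and pericyte sources is thin, so let this crossed design decide for each preparation.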